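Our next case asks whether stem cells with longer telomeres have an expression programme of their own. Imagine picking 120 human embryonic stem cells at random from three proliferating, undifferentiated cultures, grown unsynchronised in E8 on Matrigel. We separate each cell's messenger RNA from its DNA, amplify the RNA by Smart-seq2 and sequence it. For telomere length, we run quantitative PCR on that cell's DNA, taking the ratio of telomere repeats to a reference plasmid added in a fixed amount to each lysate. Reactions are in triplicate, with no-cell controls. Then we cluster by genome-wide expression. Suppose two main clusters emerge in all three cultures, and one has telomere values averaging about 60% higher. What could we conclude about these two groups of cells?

The interpretation depends on what the denominator measures. A fixed amount of plasmid corrects for recovery and amplification, but says nothing about how much genome the cell contained. The ratio therefore measures total telomeric DNA per cell. A G2 cell has about twice as much as a G1 cell with telomeres of identical length, and S-phase cells fall between them.

This matters in unsynchronised embryonic stem cells, which have a short G1 and large S and G2/M fractions. Cell cycle stage is also a major source of expression variation in an otherwise uniform, undifferentiated culture, so it can generate both the clusters and their telomere difference. The effect is large enough: as a rough illustration, a G1/early-S cluster averaging 1.15 times the G1 DNA content and a late-S/G2/M cluster averaging 1.85 times would differ by about 60%. Agreement across three cultures offers no protection, since all three are cycling, and triplicates and blanks do not address it.

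The supported conclusion is only that one cluster has about 60% more telomeric DNA per cell. The likeliest explanation is that its cells are later in the cycle, and the result does not establish longer telomeres or a programme associated with them. Enrichment of CCNB1, CDK1, TOP2A and PLK1 in that cluster would support this reading. Testing the original question requires normalising to a genomic reference from the same cell, such as Alu, and comparing cells within a cycle phase, ideally after sorting by DNA content.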